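A hasty reader, seeing influenza polymerase move faster in the nucleus after a mutation abolishes its binding to RNA caps, would decide that caps slow it down. But that mutation also weakens association with the host's RNA polymerase II, which probably explains some of the speed. A cap-binding mutant that keeps the association moves normally.

In some kinases, an SH2 domain both grips partner proteins and activates the catalytic domain by touching it. Mutating the gripping pocket can disturb the activating surface too, so activity possibly lost through that surface is attributed to partner binding.

In each case, one alteration has two casualties, and the intended one takes all the blame.

**Exercise**

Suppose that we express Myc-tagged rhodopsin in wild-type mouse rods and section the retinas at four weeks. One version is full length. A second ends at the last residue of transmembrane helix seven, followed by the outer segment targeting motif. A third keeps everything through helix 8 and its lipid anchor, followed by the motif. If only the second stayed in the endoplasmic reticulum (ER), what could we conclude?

**Solution**

The second and third versions differ by a stretch with several jobs, so restoring it all cannot identify which mattered. Helix 8 corresponds to cap binding or the pocket. The overlooked casualty is a lysine just beyond helix seven, which probably seats that helix in the membrane. Declaring helix 8 indispensable would credit it with the lysine's contribution. Unlike the point mutations, however, this deletion can be undone piece by piece.

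The result is inconclusive, because a flush cut can make a functional motif look inactive. Compare the bare truncation with versions carrying the lysine, the motif and both, and assess ER exit by endoglycosidase H resistance, with PNGase F as the fully deglycosylated control. In these rods, expect neither addition to do much alone, but the pair to give partial escape without helix 8.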